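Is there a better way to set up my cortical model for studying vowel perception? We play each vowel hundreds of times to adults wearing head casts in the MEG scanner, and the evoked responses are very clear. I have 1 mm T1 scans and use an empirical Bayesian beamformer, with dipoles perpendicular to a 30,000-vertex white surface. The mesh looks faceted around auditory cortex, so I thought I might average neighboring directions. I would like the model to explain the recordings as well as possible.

Your signals come mainly from currents in aligned pyramidal dendrites, which run along columns through the cortical thickness. Those columns need not meet the white surface squarely, so a more accurate perpendicular can still point the wrong way.

Averaging will rotate your dipoles by around 10°, and so will taking normals from the undecimated mesh. Even good MEG data only resolve about 15°, so I would expect no improvement. Use white-to-pial link vectors, which depart from your current directions by around 25°.

First, reconstruct both surfaces with matching vertex indices. Your scans are sufficient. Decimate one by deleting vertices, then apply its surviving indices and triangulation to the other. Never decimate them independently, because you will lose the correspondence.

Second, leave each source at its white position w, orient it along (p − w)/‖p − w‖, where p is the matching pial position, and regenerate the lead fields. This is the change that should pay off.

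Third, screen the candidates before inverting. Make their signs agree and calculate atan2(‖a × b‖, a · b) for the two directions a and b at each vertex. Expect little if the average is below about 15°.

Fourth, find your own threshold by simulating patches at your SNR, which matters more here than co-registration error. Rotate the model's orientations about 7° at a time until free energy is 3 below that of the generating model.

Finally, fit identical real data with every candidate and subtract your present model's free energy. Tally gains above 3 and losses below −3 separately. Use random-effects family inference across listeners to compare orientation methods and location surfaces, and look for peak shifts, which may be about a centimeter.

Do run that comparison, because the evidence is slim, comes from visual and motor responses, and concerns fit alone. It does not cover coarser meshes or induced activity. Where segmentation is doubtful, consider loose constraints.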